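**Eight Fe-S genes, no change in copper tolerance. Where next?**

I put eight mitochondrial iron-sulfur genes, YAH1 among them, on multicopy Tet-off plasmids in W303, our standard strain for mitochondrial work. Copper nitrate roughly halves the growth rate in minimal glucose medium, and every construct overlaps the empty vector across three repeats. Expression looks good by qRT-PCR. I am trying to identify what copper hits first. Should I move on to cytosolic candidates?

Extra copies of a protein speed growth only when its supply is limiting, and that depends on the strain. Ferredoxin (Yah1) can protect Hap1-defective BY4741 against copper while doing nothing detectable in Hap1-proficient W303, perhaps because W303 has capacity to spare. Your negatives therefore don't exclude these proteins.

Move the plasmids into BY4741 first. Avoid SOD2 or methionine sulfoxide reductase deletions, which can reverse or remove protection. Find a copper dose that clearly slows the new vector control, trying 0.6–1.1 mM. Repeat your curves three times from OD600 0.1 at 30°C, with and without copper and with no doxycycline. Compare ln(2)/doubling time against vector, and also scale each gain by fold overexpression.

If you're tied to W303, look for hypersensitivity in partial loss-of-function mutants at a barely inhibitory dose.

The evidence for this strain effect covers only ferredoxin with copper, so check your hits with HAP1 restored. Keep them even if rescue disappears, and test for direct damage by measuring iron-55 loss from the immunoprecipitated protein.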